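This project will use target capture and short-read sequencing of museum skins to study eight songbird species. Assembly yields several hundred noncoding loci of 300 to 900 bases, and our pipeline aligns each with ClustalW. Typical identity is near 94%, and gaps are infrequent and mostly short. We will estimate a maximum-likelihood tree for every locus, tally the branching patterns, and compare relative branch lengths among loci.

Topologies will be estimated with gaps as missing data by default. Modeling indels column by column appears more informative, but ClustalW compresses unrelated bases into common columns. A model that assumes homology and at most one insertion per column must assign them false histories, which can erase or reverse its advantage. High identity will not exempt a locus, since compression may hardly alter that statistic.

We will confirm the choice as follows.

1. We will tabulate gap lengths. A column-independent model counts a long gap as many events, so loci dominated by three-base gaps, or with a long tail of lengths, may suffer in both topology and branch lengths.

2. We will simulate families on known trees, matching our taxon number, locus lengths and gap lengths.

3. We will strip all gaps and realign with the pipeline's exact settings. This is the essential step, because true alignments overstate what indel modeling can deliver.

4. We will adjust the simulations until identity and gap content after realignment resemble our loci.

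5. We will apply both treatments to the true and realigned versions and record the fraction of correct topologies.

6. We will calculate 100 × (indel − missing) / max(indel, missing) from those fractions and bootstrap over simulated trees for an interval. Only a clearly positive realigned result will overturn the default. A narrow win is plausible where substitutions and gaps are each around 2%.

7. We will choose the branch-length treatment separately. After scaling estimated and true trees to a mean branch length of one, we will compute their branch score distance and prefer the lower value on realigned data. With short gaps, indel modeling may remain about a tenth better.

These expectations rest on limited evidence from small simulated trees, and differences of a few percent give little assurance for any one locus. Adopting curated alignments, a phylogeny-aware aligner, a multi-residue indel model, or joint alignment and tree inference would require a fresh evaluation.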